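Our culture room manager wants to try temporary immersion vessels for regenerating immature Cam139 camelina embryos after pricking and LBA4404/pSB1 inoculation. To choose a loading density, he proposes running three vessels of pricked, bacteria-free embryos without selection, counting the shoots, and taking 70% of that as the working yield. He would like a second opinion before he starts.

This risks overcrowded vessels. In dishes without selection, inoculating pricked Cam139 embryos with that strain more than doubles their shoots, so his correction probably points the wrong way. Immersion culture needs its own check. He should run replicate vessels of pricked, inoculated embryos beside the pricked-only ones. That works whether the microbes or the associated media and handling drive the gain, which is still undecided. Transgenic output must be estimated separately with hygromycin. He should set the loading density from shoots per starting embryo in the inoculated vessels.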